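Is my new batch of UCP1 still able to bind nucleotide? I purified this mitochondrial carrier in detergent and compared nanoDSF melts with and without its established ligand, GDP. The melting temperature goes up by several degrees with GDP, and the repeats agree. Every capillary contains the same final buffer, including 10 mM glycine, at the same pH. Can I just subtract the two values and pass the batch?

Most people would subtract the melting temperature without GDP from the one with it, and that is right here. Glycine becomes misleading when it is the added test compound: at 10 mM it can nonspecifically stabilize a carrier by roughly 0.5–1°C, so such a hit needs checking on carriers with unrelated substrates.

Your glycine is identical on both sides of the subtraction and is already part of the baseline. Only GDP, a known ligand, changes. Report the difference with its uncertainty, and pass the batch if it meets your usual acceptance range.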